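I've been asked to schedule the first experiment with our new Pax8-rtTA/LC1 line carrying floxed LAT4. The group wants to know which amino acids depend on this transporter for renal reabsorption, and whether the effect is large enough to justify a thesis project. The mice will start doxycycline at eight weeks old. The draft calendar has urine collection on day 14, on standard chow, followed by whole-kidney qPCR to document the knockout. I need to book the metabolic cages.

The thesis decision rests on the size of the urinary defect, so I need the transporter gone when I collect. Day 14 won't give me that. The mRNA will have nearly vanished, but about two thirds of cortical LAT4 protein will remain. We could get a convincing qPCR, see little in the urine and drop a good project. I'll rebuild the calendar around week five.

First, knockouts and control littermates all get 2 mg/mL doxycycline in 2% sucrose drinking water for ten days, with fresh bottles every two to three days. They get it again on days 28–30. I can expect about 90% cortical protein loss at five weeks. How much comes from the booster and how much from waiting is unknown, so both stay.

Second, I'll set aside a few mice of each genotype for tissue at that point. I'll cut cortex away from medulla, which loses LAT4 earlier and would flatter the result. Each cortex sample will supply both RNA and a membrane fraction for immunoblotting, normalized to β-actin. Protein loss is 1 − (knockout signal/control signal). Sections co-stained for LAT4 and B0AT1 will show what is left in proximal tubules.

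Third, I'll act on those readings. With mRNA and protein both down about 90%, we go ahead. With only mRNA down, I retest in two to three weeks. With both high, I check recombination and induce again.

Fourth, ordinary chow may show little except roughly tripled urinary methionine, even in well-depleted adults. I'll include isocaloric 18% and 40% casein diets, allow at least a week of adaptation, and compare genotypes within each diet, all induced at the same age. I'll order the full urinary panel, since amino acids that LAT4 doesn't carry rise too.

I'll start the diets by day 28 and book the cages for just after the day 35 cortex blot.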